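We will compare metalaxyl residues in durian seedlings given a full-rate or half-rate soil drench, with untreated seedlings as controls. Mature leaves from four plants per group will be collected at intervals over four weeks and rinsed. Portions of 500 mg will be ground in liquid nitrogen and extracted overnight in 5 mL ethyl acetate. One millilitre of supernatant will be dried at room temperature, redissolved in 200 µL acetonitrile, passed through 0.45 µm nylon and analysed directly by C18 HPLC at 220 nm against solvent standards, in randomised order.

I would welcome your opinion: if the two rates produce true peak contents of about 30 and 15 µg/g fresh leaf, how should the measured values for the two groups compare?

The full-rate group should read about twice as high as the half-rate group. Complete recovery would give roughly 15 and 7.5 µg/mL in the injected solutions, both comfortably measurable by UV.

Metalaxyl left in the leaf or lost during drying and filtering would lower the readings, but to distort the ratio, the fraction lost would have to differ between groups. That is unlikely here. Metalaxyl dissolves readily in ethyl acetate and acetonitrile, barely evaporates at room temperature, and has little tendency to stick to nylon from acetonitrile. Both groups also share the same tissue and handling, at concentrations only twofold apart. Expect peaks near or somewhat below 30 and 15 µg/g, still about 2:1.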